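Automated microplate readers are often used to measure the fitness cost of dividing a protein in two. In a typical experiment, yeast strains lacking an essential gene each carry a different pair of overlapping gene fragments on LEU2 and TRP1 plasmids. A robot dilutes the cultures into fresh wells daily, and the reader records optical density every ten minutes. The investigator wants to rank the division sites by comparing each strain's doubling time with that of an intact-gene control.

A growth curve reflects whichever cells come to dominate the well. Although rich medium seems safe when both fragments are essential, recombination across their overlap can restore the gene and make one plasmid unnecessary. Revertants have their greatest advantage in the sickest strains, so poor division sites may rank well.

Select for both markers in source plates, precultures, assay wells and every dilution. Use 0.67% yeast nitrogen base, 2% glucose and supplements without leucine and tryptophan, starting at 30°C. Allow no rich-medium overnight, since that may be enough for intact protein to return. Give the control both markers and the same medium. Fit doubling times during logarithmic growth, and time transfers as doubling time × log2(target OD/starting OD).

Be suspicious of wells that speed up. Since recombinants can keep both markers, immunoblot the final cultures beside the control with antibodies recognising both fragments, and exclude those containing full-length protein. Reversion rates are not well established and its mechanism remains unconfirmed, so check every fragment pair.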